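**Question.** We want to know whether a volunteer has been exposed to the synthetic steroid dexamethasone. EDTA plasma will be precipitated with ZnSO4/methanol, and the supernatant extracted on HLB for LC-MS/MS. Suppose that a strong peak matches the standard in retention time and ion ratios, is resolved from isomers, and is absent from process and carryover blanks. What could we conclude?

**Model answer.** Part of the sample is removed before measurement, and some target may go with it. Zinc-induced bundles of the protein vimentin similarly seem rare by electron microscopy, probably because few stay on the grid. Steroids probably suffer losses in protein pellets, and in broad plasma panels a brief proteinase K digestion before precipitation improves recovery, whereas phosphoric acid can reduce it.

Such losses mislead when a conclusion rests on an amount or an absence. This one rests on presence. The pellet may well take some dexamethasone, but that cannot create a correctly identified peak, and the body makes none of its own. We could conclude that the volunteer had been exposed. Run the ordinary precipitation as planned, with no digestion.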